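"The mutant cannot bind TEAD and the response is gone, so the response needs TEAD." For the gene regulator YAP, this can be false. Its S94A mutation also weakens association with another partner, SRF, abolishing mammary cell responses that removing TEAD actually increases. When two functions use one piece of a protein, it is hard to disable just one.

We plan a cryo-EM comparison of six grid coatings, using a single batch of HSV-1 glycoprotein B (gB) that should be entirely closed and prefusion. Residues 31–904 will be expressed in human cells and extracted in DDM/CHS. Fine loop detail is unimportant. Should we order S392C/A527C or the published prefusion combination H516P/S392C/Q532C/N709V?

The second design works partly by disruption, which endangers anything sharing the disrupted element.

- YAP's binding surface matches gB's straight central helix.
- S94A matches the helix-breaking H516P.
- TEAD binding, the intended loss, matches the postfusion state.
- SRF association, the overlooked loss, matches the closed state.

The proline probably penalises both straight-helix states. Despite its label, the combination is an open, primed intermediate, so all six coatings would be judged on the wrong specimen.

Order S392C/A527C without proline. With YAP you can remove the partner instead, but here you must reinforce the state you want. Wild type extracted at pH 8 is already about 80% closed, and this disulfide makes it uniformly so by joining residues that separate on priming. Keep position 527, since 532 lies in the direction of opening. Before comparing coatings, subclassify the particles to confirm straight helices and a sealed apex.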